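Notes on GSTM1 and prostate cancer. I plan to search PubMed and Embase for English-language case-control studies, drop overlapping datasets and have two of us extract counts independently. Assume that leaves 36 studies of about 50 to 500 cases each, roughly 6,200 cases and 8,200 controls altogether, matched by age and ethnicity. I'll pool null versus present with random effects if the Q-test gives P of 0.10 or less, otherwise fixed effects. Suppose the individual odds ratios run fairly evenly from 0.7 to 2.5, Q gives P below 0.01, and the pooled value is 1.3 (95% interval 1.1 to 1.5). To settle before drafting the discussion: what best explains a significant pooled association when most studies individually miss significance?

A cell in any participant carries the same inherited GSTM1 genotype before diagnosis, in the collection tube and after storage. Unlike an expression level, the deletion does not respond to illness, treatment or waiting. Degraded DNA could fail to amplify and mimic a null, but the usual internal amplification control guards against this. The state measured should therefore be the state of interest, leaving the question of how precisely each study measures its effect.

An average study has about 170 cases and 230 controls. With roughly half of people null, the standard error of its log odds ratio is about 0.2. An odds ratio of 1.3 is 0.26 on that scale, giving only about 25% power. The pooled interval implies a much smaller standard error, roughly 0.08.

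One large or extreme study could in principle carry the result. However, the largest supplies only about 8% of cases, and the Q-test selects random effects, which flattens its weight to roughly 4 or 5%. The estimates also spread evenly, with no isolated outlier. Removing even a heavily weighted study at 2.5 would lower the pooled value only to about 1.26, so dominance is not a credible explanation.

Selective publication could inflate the estimate, particularly with an English-only search. Erasing it would take a substantial body of missing null or inverse results. A funnel plot is worth examining, but mostly nonsignificant studies are expected here without any such selection.

The best explanation is that pooling supplies the power that individual studies lack. The discussion can report a modest average association, about 30% higher odds with the null genotype, that studies of this size would usually miss. The heterogeneity means that its size varies among populations or study designs, so 1.3 should be presented as an average.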